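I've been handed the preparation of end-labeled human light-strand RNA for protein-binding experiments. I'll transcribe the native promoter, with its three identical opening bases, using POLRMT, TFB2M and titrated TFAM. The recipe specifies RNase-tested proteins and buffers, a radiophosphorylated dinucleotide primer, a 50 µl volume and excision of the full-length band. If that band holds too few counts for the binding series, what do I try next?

Degradation is everyone's first thought with scarce RNA, but the RNase testing puts it low on my list.

More relevant is that I'm delivering label through two bases that must line up on a longer stretch of the same base. Wherever a primer has that freedom, being complementary doesn't guarantee that it ends up in the intended product.

In my reaction, some dinucleotide will slip, and some can gain the +4 nucleotide too soon, probably by misaligning, and be stranded as a trimer. The band I cut out should be poorer for it. I might decide that the mitochondrial enzyme is useless for making probe, or scale up and spend more protein on the same side reactions.

So I'd replace the primer before increasing the volume. I want the trinucleotide for +1 to +3, labeled on its 5′ phosphate. Three identical bases look like an invitation to slip, but this primer extends specifically and reaches full length. Ending on the different base, with +2 to +4, gives poor priming, and I know of no established reason. I can't put a number on the gain, so I'll try +1 to +3 in a small reaction with all four unlabeled NTPs, check the length, and size the preparation from the counts in that band.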